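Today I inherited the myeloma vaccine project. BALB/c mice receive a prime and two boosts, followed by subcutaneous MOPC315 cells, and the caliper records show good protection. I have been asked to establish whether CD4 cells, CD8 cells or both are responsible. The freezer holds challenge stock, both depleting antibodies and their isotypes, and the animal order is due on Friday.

The order should wait until I know whether these antibodies bind the tumor. MOPC315 reportedly expresses CD4 despite being a plasma cell line. Anti-CD4 could then slow its growth while removing protective cells, making those cells seem useless even with perfect depletion and isotype controls. The evidence is thin, so I need to check our stock.

1. I'll stain it with both depleting clones, using Fc block, a viability dye, isotypes and splenocytes as a positive control. Expression can change in vivo, so I'll repeat this on tumors from untreated mice, excluding host lymphocytes.

2. I'll compare antibody with isotype in unvaccinated mice. Slower growth could reflect direct action or regulatory T cell removal. Persistence in hosts without T cells would favor direct action.

3. If a target is present, I'll keep that antibody away from susceptible tumor. I could knock out the target, then verify that growth and vaccine protection survive and the direct effect disappears. Alternatively, I could transfer negatively selected T cells from vaccinated or control donors into naive mice before challenge. That tests sufficiency, and transfers with and without the subset test necessity. Deficient hosts are possible but also alter priming. Each option needs validation. Depleting earlier is unreliable because antibody lingers.

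4. If a target is absent, I'll cross vaccine or control with depletion or isotype. For CD8, I'll start two days before challenge with 100 µg every other day for two weeks, then weekly, adjusting to measured depletion.

5. I'll calculate protection as mean log burden in controls minus that in vaccinated mice. The subset's contribution is protection under isotype minus protection under depletion, provided depleted controls grow tumors well above detection. This arithmetic cannot reliably remove direct killing.

If protection holds or improves and direct action remains possible, I'll record that subset's role as undetermined.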